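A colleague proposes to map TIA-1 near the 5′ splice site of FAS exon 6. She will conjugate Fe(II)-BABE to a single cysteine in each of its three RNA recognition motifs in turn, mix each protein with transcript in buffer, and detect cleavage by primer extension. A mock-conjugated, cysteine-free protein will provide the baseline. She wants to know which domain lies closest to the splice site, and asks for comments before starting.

Protein and RNA in buffer is what nearly everyone would try first, and it may be enough. On its own, however, it cannot show whether her cuts would be easier to read in dilute nuclear extract. The chemistry survives there, as PTB gives discrete, specific cuts on this pre-mRNA in HeLa extract. The claim that those cuts also stand out better rests on an incidental observation and has no established cause. It may not extend to TIA-1, so my main request is a direct comparison.

She should first check that the cysteine variants still regulate splicing. The transcript should then be heated briefly to 95°C, mixed with binding buffer (20 mM HEPES-KOH, pH 7.4, with 100 mM KCl and 2.5 mM MgCl₂) and snap cooled.

Every planned tube should gain a twin containing 9% (v/v) HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. That includes the cysteine-free tube, because a buffer baseline cannot account for bands caused by extract. The PTB amounts are a reasonable start, with 0.1 µM RNA and 1.2 µM protein in each 33 µL reaction.

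All tubes spend 30–45 minutes at 30°C and 5–10 minutes chilling. Cleavage takes 10 minutes on ice with fresh ascorbic acid at 5 mM and H₂O₂ at 0.025%. She should stop it with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, then isolate the RNA for primer extension.

Once lanes are scaled to invariant bands, each band is divided by its own baseline. Ratios from 2 upward count as strong, while those of 1.2–2 are weak and need repeating. Domain or binding-site mutations should reduce the cuts, and must be tested before she chooses between differing patterns.

I recommend proceeding with this addition, and switching to extract only if it gives reproducibly clearer cuts.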